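A shared test condition favours whichever candidate it suits best.

In yeast extracts used to make protein, creatine phosphate beats a sugar-based fuel after desalting, yet can lose in crude extract. Desalting probably removes small molecules needed to draw energy from the sugar.

Likewise, lightly trimmed RNA sequencing reads suit the assembly program Trinity but can make SOAPdenovo-Trans miss many genes, probably because leftover errors disturb it more. Stricter trimming narrows the gap. Both rankings partly reflect the preparation.

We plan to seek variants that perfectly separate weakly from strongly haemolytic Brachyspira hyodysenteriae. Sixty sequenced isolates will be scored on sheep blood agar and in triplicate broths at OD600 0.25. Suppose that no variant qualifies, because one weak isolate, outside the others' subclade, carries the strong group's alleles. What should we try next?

These unlike strains also share one setting, which may hide what some can do. Harvest density corresponds to desalting or trimming, and the odd isolate may be the disadvantaged candidate, its false label eliminating good markers. In this species, an isolate weak on agar and at 0.25 can be fully haemolytic at 0.55. The mechanism is unknown.

1. Regrow the isolate beside a weak subclade member and the strong reference.
2. Assay independent cultures at OD600 0.25 and 0.55, within 0.05.
3. Keep the weak label only if lysis stays clearly below the reference at both.
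4. If it catches up, record it as strong and density dependent, then rerun the analysis with and without it.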